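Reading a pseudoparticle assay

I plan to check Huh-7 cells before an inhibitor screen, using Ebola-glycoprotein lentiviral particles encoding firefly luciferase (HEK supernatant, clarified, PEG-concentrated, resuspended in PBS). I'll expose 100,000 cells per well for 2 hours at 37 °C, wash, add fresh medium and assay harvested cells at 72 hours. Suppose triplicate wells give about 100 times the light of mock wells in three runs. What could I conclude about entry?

PEG can bring down luciferase protein from the producer cells along with the particles, so it is natural to ask whether the light was simply carried over. The timing makes that very unlikely. Washing removes most free enzyme, and firefly luciferase is unstable at 37 °C, with a half-life in cells of roughly a few hours. Even allowing six hours, the 70 hours after washing would leave less than a thousandth of whatever stuck or was taken up. Meanwhile, transduced cells keep making fresh enzyme.

A 100-fold signal in three runs therefore means that your Huh-7 cells reproducibly support entry of these particles, followed by reverse transcription and reporter expression. This is the expected result, since Huh-7 cells are permissive for Ebola glycoprotein-mediated entry. The light measures relative transduction across the well and does not give the percentage of cells entered.

You have ample range for the screen, as 90% inhibition would still leave about ten times the mock signal. Go ahead with these cells and the 72-hour readout.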